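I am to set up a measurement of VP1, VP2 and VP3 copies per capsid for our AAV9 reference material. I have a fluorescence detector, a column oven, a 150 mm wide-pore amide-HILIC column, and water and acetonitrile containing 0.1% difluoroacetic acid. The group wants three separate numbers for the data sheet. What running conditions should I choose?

These are closely related proteins, and I will have only retention time to tell them apart. A single coordinate merges anything that happens to coincide on it, to the benefit of whatever was expected there. I remember that in polyploid plants, a PCR product from a related locus can match the wild-type band in size and be scored as an allele that the plant lacks.

Here, VP1 spilling into the VP2 window would be scored as VP2, and the data sheet would understate VP1. Repeat injections would simply repeat the mistake.

Habit would have me run intact proteins hot. For AAV2 in this system, however, 60 °C can roughly halve the apparent VP1:VP2 ratio with all three peaks still showing, while 25 °C nearly resolves the pair. AAV9 may differ, so I will start at 25 °C with a shallow gradient, then inject the same sample at 45 and 60 °C. Opposite shifts in VP1 and VP2 with a steady total would point to overlap. I will choose the temperature by their resolution, after checking recovery and carryover.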